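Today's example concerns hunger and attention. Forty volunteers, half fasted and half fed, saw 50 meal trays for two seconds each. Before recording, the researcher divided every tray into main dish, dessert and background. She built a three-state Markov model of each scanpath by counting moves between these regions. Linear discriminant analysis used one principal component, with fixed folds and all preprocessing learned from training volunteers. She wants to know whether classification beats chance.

Notice that her states are regions drawn beforehand, so the transitions are simply counted. When states are hidden and estimated from random starting values, the seed can decide significance, and you must repeat the analysis across seeds. Counting gives identical parameters every time, so refitting would tell her nothing.

She can go ahead with one ordinary permutation test. She shuffles fasting labels among volunteers 2,000 times, repeats the cross-validation, and confirms that shuffled accuracy centres near 50%. If b shuffles match or exceed her mean accuracy, she reports p = (1 + b)/2,001.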